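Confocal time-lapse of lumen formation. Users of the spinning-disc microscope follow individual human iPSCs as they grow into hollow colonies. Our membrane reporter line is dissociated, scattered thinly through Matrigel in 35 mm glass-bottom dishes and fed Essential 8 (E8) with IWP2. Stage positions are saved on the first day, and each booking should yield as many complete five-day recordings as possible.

1. **Put both albumin and ROCK inhibitor in the seeding medium.** Y-27632 is usually sufficient on coated plastic, but many isolated cells in gel die despite it, leaving saved positions empty. E8 has no albumin, and supplying it brings survival to roughly the level obtained with CloneR. Dissolve 100 mg human or bovine serum albumin in complete E8 to make 10 mL (1% w/v), filter-sterilise, and add 10 µL of 10 mM Y-27632 (10 µM final). You may substitute 10% CloneR for the pair.
2. **Add 10 µL of 2 mM IWP2.** Either recipe needs this 2 µM dose to suppress mesodermal differentiation.
3. **Embed about 3,000 cells per dish.** Suspend them in 100 µL seeding medium and mix with 100 µL Matrigel. Wide spacing keeps colonies distinguishable.
4. **Leave at 37°C for 30–60 minutes.** The gel must set before you cover it with 3 mL seeding medium.
5. **Remove albumin or CloneR after 24 hours.** Routine cultures need it only at seeding. Continue IWP2, and keep Y-27632 until you have tested earlier withdrawal, because the best timing is unknown. If losses stay high, try supplementing for all five days.
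6. **Score on day 5.** Percentage cloning efficiency is 100 × colonies / cells seeded. Lumens should start opening around day 3.
7. **Confirm what you filmed.** Look for single-layered rosettes with one Ezrin-lined lumen, positive for OCT4, SOX2, NANOG and OTX2 and negative for TBXT. Include a dish of mixed labelled and unlabelled cells, since mosaic colonies expose aggregation.

Before booking a long run, compare Y-27632, albumin, the pair and CloneR in triplicate dishes. Support for this recipe is limited, results elsewhere are mixed, and the amounts are working values that may need adjusting for your line.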